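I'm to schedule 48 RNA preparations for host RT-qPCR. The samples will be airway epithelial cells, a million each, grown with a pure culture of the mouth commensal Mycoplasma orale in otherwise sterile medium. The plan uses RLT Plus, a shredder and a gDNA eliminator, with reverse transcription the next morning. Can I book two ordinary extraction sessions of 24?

Human cells mixed with bacteria give me pause, because DNA removal works only on what lysis releases. Anything that stays sealed can dodge it. That is probably why sputum RNA retains bacterial DNA, inflating its apparent concentration, unless the bacteria are broken with ceramic beads before the column. An extra step would change my timetable.

But that explanation requires a tough envelope, and mycoplasmas have no cell wall. Their membranes dissolve in guanidine lysis buffer just as the host's do, leaving both kinds of DNA exposed to the column. No other organism is present. I'll book the two ordinary sessions, balance the experimental groups between them, and reverse transcribe the next morning.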